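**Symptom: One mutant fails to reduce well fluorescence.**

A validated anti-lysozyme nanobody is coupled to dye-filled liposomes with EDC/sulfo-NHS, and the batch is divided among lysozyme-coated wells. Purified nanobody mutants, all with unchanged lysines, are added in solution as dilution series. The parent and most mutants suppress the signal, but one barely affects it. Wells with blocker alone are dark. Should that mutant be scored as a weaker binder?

**Interpretation:** Yes, it shows weaker binding activity. Coupling confounds a comparison when each mutant is separately attached through its amines, because substitutions may change loading or orientation even with the lysines preserved. These mutants were never attached to anything. They compete in solution against the same conjugate in every well, so unequal coupling cannot explain their differences.

**Action:** Subtract the blank, fit the competition curves as usual, and compare IC50 values with the parent's. If the mutant never reaches half inhibition, report its IC50 as above the highest concentration tested.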